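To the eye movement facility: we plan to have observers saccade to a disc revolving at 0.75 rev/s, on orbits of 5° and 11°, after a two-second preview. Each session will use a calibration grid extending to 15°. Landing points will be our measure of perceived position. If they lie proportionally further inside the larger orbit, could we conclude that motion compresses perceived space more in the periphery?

Poor peripheral calibration would be most people's objection, but your grid covers both orbits. The weak link is that an action stands in for a percept. An action can have errors of its own, and if these differ between conditions, they pass for a difference in experience.

Your discs share a revolution rate but travel at 24 and 52°/s. Expect saccades to cover roughly 83% and 72% of the radius. You would probably get your result whether or not perceived space changed. The cause of this undershoot is uncertain, though it appears to involve saccade programming.

It sets in far below the 2 rev/s that attention can follow, and seems to depend more on linear speed than on rate. Choose a tolerable gain, meaning amplitude over radius, and cap speed accordingly. For 0.85, use about 20°/s, which is 0.64 rev/s at 5° and 0.29 at 11°. If rates must match, use 0.29 for both, remembering that gains will still differ. The scaling rests on limited evidence, so pilot stationary discs and speeds around each cap, and test whether radius adds anything beyond linear speed.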